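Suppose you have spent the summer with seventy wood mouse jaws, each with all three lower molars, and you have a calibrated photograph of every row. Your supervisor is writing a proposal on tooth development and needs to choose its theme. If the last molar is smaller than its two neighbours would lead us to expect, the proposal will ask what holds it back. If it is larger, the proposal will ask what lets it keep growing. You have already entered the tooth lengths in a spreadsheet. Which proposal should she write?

Work out the answer twice, once by crown length and once by crown area, on exactly the same jaws. The inhibitory cascade predicts M3 = 2M2 − M1, and a tooth can exceed that prediction by one measure and fall short by the other. Why? Width need not follow length along the row. A broad second molar raises the predicted area, while a narrow third molar lowers the observed one. Area is the model's original variable, length may be less genetically tied to body size, and neither is established as better.

So return to your photographs. Measure maximum mesiodistal length and buccolingual width, with replicates, and multiply them for area. For irregular crowns, add outline area but keep length, since we don't know whether outlines resolve the disagreement.

Compare sexes and localities before pooling. A ratio with a coefficient of variation above about 15% hints at a mixed sample, unless the species sometimes lacks third molars.

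Now, for each measure, calculate every animal's D = (M3 − 2M2 + M1)/M1 and bootstrap a 95% interval for the mean. Positive means larger than predicted. Regress M3/M1 on M2/M1 by reduced major axis, expecting slope 2 and intercept −1.

A sample can sit near that line without varying along it, so also test these predictions, allowing for measurement error:

- Var(M3) = 4Var(M2) + Var(M1) − 4Cov(M1,M2)
- Cov(M1,M3) = 2Cov(M1,M2) − Var(M1)
- Cov(M2,M3) = 2Var(M2) − Cov(M1,M2)

These need at least 40–50 complete rows, which you have. Rows assembled from loose teeth usually inflate variance.

Finally, compare your two intervals. Tell your supervisor simply "larger" or "smaller" only if both lie on the same side of zero. Otherwise, give each result with its measure, and inspect width ratios before she proposes a developmental cause. Reversal is documented in only one species, so your measures may agree, but lengths alone cannot tell you.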